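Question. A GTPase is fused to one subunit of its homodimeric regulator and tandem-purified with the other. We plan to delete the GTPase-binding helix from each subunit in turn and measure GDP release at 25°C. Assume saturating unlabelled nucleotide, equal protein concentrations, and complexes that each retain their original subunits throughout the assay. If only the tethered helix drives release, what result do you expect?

Model answer. Assemblies can rearrange between preparation and measurement, so that the signal comes from newly formed species. In this design, deleting the tethered helix can free the other subunit to form wild-type dimers, which probably mask the defect.

That requires subunits to leave their complexes, and here they stay put throughout the assay. Each rate therefore belongs to the construct as designed, and the rates can be compared directly. Deleting the tethered helix should slow release to about the level expected with neither helix. Deleting the untethered helix should leave it near wild type, correctly showing that this copy is dispensable.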